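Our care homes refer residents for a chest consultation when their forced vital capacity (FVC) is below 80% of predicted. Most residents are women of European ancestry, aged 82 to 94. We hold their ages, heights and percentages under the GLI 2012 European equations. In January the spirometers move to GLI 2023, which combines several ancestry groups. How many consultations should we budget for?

These women are past 78, roughly where GLI 2023 predicted FVC overtakes the European prediction at average height.

With one constant weight w per group and n(age) participants, a group's share is w × n(age) / Σ[w × n(age)]. Shares therefore vary with age, and a refitted curve can absorb that variation, unbounded by earlier predictions. This probably explains the crossover, though it is unconfirmed.

Measured volume is unchanged, so new percentage = old percentage × old prediction / new prediction. Calculate this for each resident and count those below 80%. Expect referrals, if anything, to rise.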